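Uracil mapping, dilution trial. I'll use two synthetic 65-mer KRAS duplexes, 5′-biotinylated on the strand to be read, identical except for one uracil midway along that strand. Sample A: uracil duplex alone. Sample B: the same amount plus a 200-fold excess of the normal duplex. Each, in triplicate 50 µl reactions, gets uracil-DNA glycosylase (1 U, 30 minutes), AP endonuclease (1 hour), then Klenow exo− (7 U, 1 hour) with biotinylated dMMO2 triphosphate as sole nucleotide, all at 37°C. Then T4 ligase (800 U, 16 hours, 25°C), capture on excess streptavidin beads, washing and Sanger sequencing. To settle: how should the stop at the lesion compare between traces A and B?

The comparison depends on what the beads select. The intended route is to remove uracil, insert biotinylated dMMO2, seal the nick and pull out only the marked strands, which then stall the sequencing polymerase at the lesion. But both of your duplexes already carry a 5′ biotin on the strand being read. Normal strands will therefore bind streptavidin without any dMMO2, and washing will not remove them. With excess beads, you recover essentially the input mixture.

In B, lesion strands are at most 1 in 201 templates, or about 0.5%. Sanger traces generally need a minority species to reach roughly 10 to 20% to show clearly, so you would be short by at least twentyfold even with perfect labelling. A second biotin on the marked strands gives no useful advantage when there is room for everything to bind.

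The excess DNA could also slow the enzymes through nonspecific binding. That is probably secondary, since the number of lesions is unchanged, the glycosylase is highly selective and the incubations are generous. Incomplete ligation deserves a check, because AP endonuclease leaves a 5′ deoxyribose phosphate that must be removed before sealing. That could reduce the yield of full-length marked template in both samples, but it cannot rescue B.

Provided labelling and ligation work, A should show a sharp stop at the lesion, while B should read through like normal KRAS, with no discernible stop. To test enrichment, order both duplexes without the 5′ biotin so that dMMO2 is the only capture handle, and remove free biotinylated triphosphate before adding the beads. Include a normal-only sample to measure background capture and any labelling at the duplex ends. Only with that change could B be expected to resemble A.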